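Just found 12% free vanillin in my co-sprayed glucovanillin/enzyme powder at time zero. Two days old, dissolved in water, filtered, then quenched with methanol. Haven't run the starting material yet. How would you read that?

I'd suspect your workup first, because the enzyme was active in water until you added methanol. Treat 12% as an upper limit for now.

1. Extract powder directly into cold methanol, then filter. If vanillin falls, the workup made it. Check the quench with a fresh dry blend of the ingredients.
2. Run the starting glucovanillin alongside, and subtract any vanillin it already contains.
3. If an excess remains, compare powder straight off the dryer with the same batch two days later. A rise calls for drier storage. An excess from the outset means reaction during spraying, so dry the two separately and blend.

Measure remaining glucovanillin too, since vanillin lost in the exhaust would hide some conversion.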